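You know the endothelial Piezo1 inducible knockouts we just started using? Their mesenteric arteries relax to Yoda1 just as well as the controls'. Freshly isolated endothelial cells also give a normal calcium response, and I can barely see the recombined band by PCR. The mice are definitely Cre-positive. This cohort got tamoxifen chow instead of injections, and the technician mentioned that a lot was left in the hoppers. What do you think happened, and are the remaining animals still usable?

They almost certainly ate too little tamoxifen. Mice often avoid the chow, and the leftovers, faint recombined band and two normal Yoda1 responses all fit poor induction. The remaining animals should be usable, because their unrecombined alleles can still be deleted.

- Put them on normal chow until any lost weight returns, then use your established injection protocol, typically 75 mg/kg intraperitoneally in corn oil daily for five days. Check that your animal approval covers a second induction.
- Treat the Cre-negative floxed littermates identically, and wait two to three weeks for protein turnover and tamoxifen washout.
- Test two or three mice before committing the rest. Look for a strong recombined band and loss of the Yoda1 calcium response in isolated endothelial cells, with ATP as a viability control. Whole artery or ear DNA understates deletion because most of it is not endothelial.

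If injections also fail, confirm that the mice are homozygous floxed and carry the correct Cre driver, then test fresh tamoxifen, ideally with a Cre reporter.

Record the animals already studied as failed inductions, and don't reuse Cre-positive mice as controls, since they may be partly deleted. If you try chow again, introduce it as a sweetened mash and monitor intake and weight from the first days.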